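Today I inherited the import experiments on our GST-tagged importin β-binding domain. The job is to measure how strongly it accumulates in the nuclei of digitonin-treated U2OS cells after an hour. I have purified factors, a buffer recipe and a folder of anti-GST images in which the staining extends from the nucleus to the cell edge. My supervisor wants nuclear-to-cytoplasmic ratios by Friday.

Normally I would keep all detergent out to spare the envelope, but that allows the fusion to lodge on cytoplasmic remnants and survive my washes. If that doubles the cytoplasmic reading, I report half the proper ratio.

I'll add Triton X-100 to 0.01% from an intermediate stock. My instinct is to fear leakage and substitute 0.1% BSA. Yet this Triton dose is below the micelle threshold and can leave nuclei sealed, and the reasonable BSA fallback is a full 1%. I'll keep the detergent and test the barrier.

My mix needs cargo, importin β1 and NTF2 at 1 µM each, Ran at 2 µM and energy regeneration. After an hour at room temperature, I'll wash, fix, stain and measure 30 or more cells per condition.

The benefit hasn't been quantified, so unblocked and 1% BSA coverslips will get identical imaging. PARP staining without further permeabilization should be negative, turning positive with 0.25% Triton. I also need a size-matched dextran and reactions lacking receptor or energy. The cleanest intact condition wins.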